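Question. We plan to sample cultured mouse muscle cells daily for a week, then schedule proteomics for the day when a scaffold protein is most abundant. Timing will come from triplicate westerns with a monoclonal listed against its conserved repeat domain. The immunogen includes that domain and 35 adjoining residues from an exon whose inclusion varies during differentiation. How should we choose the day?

Model answer. The schedule rests on one probe following a population whose composition changes. If only some members carry what it recognises, the curve traces those members alone. Astrocyte counts with the marker S100B have this weakness, since many astrocytes in the lateral corpus callosum lack it, and shifts between subtypes can imitate changes in number.

Here the antibody may bind the variable exon. If so, totals will read low whenever that exon is skipped, and we could choose the wrong day. This needs testing, but the nominally anti-hemopexin antibody 14A3D2 does miss Drosophila Mmp1 PJ, probably because its epitope lies just outside the named domain.

Before booking, translate the transcripts, group identical proteins and align each with the entire immunogen. Express tagged isoforms with and without the exon, and compare monoclonal and anti-tag signals in separate channels. Similar ratios would justify using the monoclonal's peak. If the skipped form shows only its tag, choose the day with a validated common-domain antibody.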